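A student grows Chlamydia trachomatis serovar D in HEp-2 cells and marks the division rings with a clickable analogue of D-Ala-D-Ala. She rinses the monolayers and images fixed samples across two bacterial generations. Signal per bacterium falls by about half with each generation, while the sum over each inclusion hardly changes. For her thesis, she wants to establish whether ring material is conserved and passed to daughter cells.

Fluorescence in a wall reflects the balance between label entering and label leaving, and entry can continue after the medium has been changed.

**Question 1. Do her observations show that ring material is conserved?**

They do not. Free or precursor-bound probe can outlast rinsing. With incorporation I and turnover constant k, label follows dL/dt = I − kL and can settle near I/k. Sharing that constant total among twice as many bacteria halves their brightness, whether the wall lasts for generations or is replaced within minutes.

**Question 2. Which experiment separates these possibilities?**

She must shut off incorporation and then let it restart. She first confirms that a fast, reversible inhibitor, such as 125 µM MP265, prevents labeling when supplied with probe. Neither β-lactams, which permit incorporation, nor D-cycloserine, which boosts it, will serve.

After pulsing and washing, she runs parallel chases containing inhibitor, vehicle or excess D-Ala-D-Ala, remembering that competition alone may suppress little relabeling. She fixes samples at 0, 5, 15, 30, 45 and 60 minutes and every hour thereafter.

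In separate wells, she withdraws the inhibitor at one hour and fixes after 30 and 60 minutes without probe. Loss followed by recovery indicates active bacteria drawing on a reservoir, especially if D-cycloserine strengthens the recovery. That reservoir could contain either stored or recycled label.

**Question 3. How should she calculate and defend her answer?**

She integrates fluorescence over each inclusion, subtracts background and fits the inhibited series to L(t) = A·exp(−kt) + C, obtaining a half-life of ln(2)/k. She rules out lysis and cell loss by counterstaining the bacteria and testing viability, then repeats with the more toxic A22 at 75 µM. Her rate describes loss during arrested synthesis, because inhibition could affect degradation. Only persistence under a confirmed block supports a long-lived ring. If inhibited and vehicle curves match, her original design was adequate.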